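A Notch reporter is meant to show which cells are receiving a particular signal from their neighbours. In the fly intestine, the standard version stains cells that get plenty, but misses stem cells that get a little. It takes a more sensitive reporter to reveal them.

Biochemists can be similarly fooled by CORVET, a protein complex that tethers membranes. It seems idle on artificial membranes that satisfy its cousin HOPS, because it needs much more of one lipid. Both times, falling below a threshold looks like having no activity.

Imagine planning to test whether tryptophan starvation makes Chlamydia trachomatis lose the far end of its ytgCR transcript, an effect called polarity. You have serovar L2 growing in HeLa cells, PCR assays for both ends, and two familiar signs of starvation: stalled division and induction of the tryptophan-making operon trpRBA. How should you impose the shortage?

Anyone adjusting a stress until familiar signs appear may stop before a less sensitive response begins. Here trpRBA is the accommodating HOPS, and polarity the exacting CORVET, probably because it needs tryptophan-loaded transfer RNA to run very low. A real effect could be written off.

Tryptophan-free medium can stall division and boost trpRBA about 100-fold with no ytgCR polarity, so neither sign makes a negative trustworthy. Add 120 µM indolmycin, which blocks the loading, to that medium from 8 to 28 hours after infection. Keep fed and solvent-only controls, and judge the treatment by a known case of polarity, a fall in ytgD RNA relative to ytgA.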